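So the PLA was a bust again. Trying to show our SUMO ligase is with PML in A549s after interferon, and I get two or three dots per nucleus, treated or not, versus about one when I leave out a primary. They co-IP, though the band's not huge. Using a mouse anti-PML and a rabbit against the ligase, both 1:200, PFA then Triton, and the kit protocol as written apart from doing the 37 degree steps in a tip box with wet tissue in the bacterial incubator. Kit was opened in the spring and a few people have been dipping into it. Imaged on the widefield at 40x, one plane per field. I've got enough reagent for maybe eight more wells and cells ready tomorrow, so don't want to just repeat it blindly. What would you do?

I'd hold off on PLA and use tomorrow's cells for ordinary double immunofluorescence, with and without interferon. My best bet is that one primary works poorly under these conditions, and a co-IP doesn't validate it for staining.

1. Check the antibodies first, titrating each at 1:50, 1:200 and 1:800. PML bodies should become brighter and more numerous with interferon. If they don't, check the treatment. If the ligase is faint, try 0.5% Triton for 10 minutes or cold methanol fixation, and confirm specificity by knockdown when you can.

2. Change the imaging, because one plane misses dots. Take stacks at 60x or 63x oil in 0.3 to 0.5 µm steps, starting with your old slides if you have them.

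3. Test the shared kit, whose enzymes may have suffered. Pair mouse PML with a validated rabbit anti-SP100 or anti-SUMO1. Few dots despite good staining points to the reagents. Your tip box is fine if it's prewarmed and the wells stay wet.

If the ligase stains the nucleoplasm but not PML bodies, don't call it absent yet. An antibody can miss its target inside nuclear puncta even when other components stain well. To check yours, use it on cells expressing GFP-tagged ligase, with a far-red secondary. If the bodies are enriched for GFP but not antibody, it's blind there, so try another fixation or antibody before PLA.

Once the staining works, spend two wells on the kit's positive control and its negative. If it passes, use the other six for untreated and treated in duplicate, plus each primary alone on treated cells.

If the controls work but your pair stays low, the association may be transient or the epitopes poorly placed. I'd then try PLA against the tag or PML proximity biotinylation.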